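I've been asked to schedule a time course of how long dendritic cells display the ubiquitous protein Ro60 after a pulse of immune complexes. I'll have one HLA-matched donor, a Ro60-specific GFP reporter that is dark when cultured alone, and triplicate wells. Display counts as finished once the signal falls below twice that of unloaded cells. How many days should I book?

Most people would worry about a leaky reporter, but this one is silent by itself. What bothers me is pulsing cells with something they manufacture. An unacknowledged supply raises the blank and makes the deliberate dose look feeble. Engineered bacteria given yeast extract make almost as much product without their intended feedstock as with it, because the extract feeds the same pathway.

Cellular Ro60 could be my yeast extract. The ratio would then drop below two early, or never reach it, and I'd report that display is fleeting.

So I'll book a pilot first. Dendritic cells may present their own Ro60 and trigger a true autoreactive TCR without any pulse. Unloaded and loaded wells will each get HLA blocker or isotype at 10 µg/mL, with the donor's monocytes run in parallel. If unloaded dendritic cells give a high, blockable signal, I'll see whether monocytes preserve the dependence on added protein, and choose time points from their loaded-minus-unloaded signal, reporting it as a monocyte time course.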